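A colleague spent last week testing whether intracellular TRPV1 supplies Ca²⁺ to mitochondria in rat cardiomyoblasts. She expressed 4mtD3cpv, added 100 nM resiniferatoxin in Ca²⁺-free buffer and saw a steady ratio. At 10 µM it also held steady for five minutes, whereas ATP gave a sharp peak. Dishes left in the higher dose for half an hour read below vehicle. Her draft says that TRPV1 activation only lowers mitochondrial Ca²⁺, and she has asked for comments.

The draft overreaches, chiefly because her sensor could have missed an early rise. ATP releases Ca²⁺ in a burst, whereas much of a slow leak is pumped back into the ER. Seeing the burst does not show that 4mtD3cpv can see the leak.

She should repeat the experiment with mito-R-GECO1, whose Kd of about 0.14 µM lies much closer to resting matrix Ca²⁺ than her sensor's 0.6 µM. She should keep 10 µM resiniferatoxin, since ER-resident TRPV1 may need that much, and verify release with an ER probe. Images taken every 5 seconds through baseline and the first several minutes will give each cell's background-corrected change relative to baseline, (F − F₀)/F₀, for comparison with vehicle. A final addition of 1 µM ionomycin checks responsiveness.

Her half-hour dishes address a later phase, when ER–mitochondria contacts can be reduced and an initial gain can have become a loss.

Evidence for the red probe's advantage is limited, so she should check any brightening against matrix pH and TRPV1 knockdown before rewriting.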